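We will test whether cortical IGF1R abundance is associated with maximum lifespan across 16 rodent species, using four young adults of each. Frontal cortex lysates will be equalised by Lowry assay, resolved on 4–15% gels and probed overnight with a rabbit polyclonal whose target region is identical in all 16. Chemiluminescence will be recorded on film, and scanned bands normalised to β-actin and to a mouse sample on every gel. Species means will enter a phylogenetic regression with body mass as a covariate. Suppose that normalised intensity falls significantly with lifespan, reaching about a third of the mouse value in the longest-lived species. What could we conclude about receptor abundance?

Film darkens as it receives more light, but it responds proportionally over only a narrow range, understating faint bands and saturating on strong ones. Could that create the trend? It can stretch or compress differences, but within an exposure a stronger band still reads at least as dark as a weaker one. Every gel carries the mouse reference, and because loading is equalised by Lowry assay, even saturated actin bands would leave a comparison at equal total protein. To produce a false decline across 16 species, exposure or loading errors would have to track lifespan, and nothing here suggests that they do. The identical target region also means that weaker bands should reflect less receptor.

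We would therefore conclude that young adults of longer-lived rodent species have less IGF1R in frontal cortex, after accounting for body mass and shared ancestry. We would report the longest-lived species at roughly a third of the mouse signal, treating that ratio as semiquantitative. This supports the proposed association, without establishing that lower abundance causes longer life.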